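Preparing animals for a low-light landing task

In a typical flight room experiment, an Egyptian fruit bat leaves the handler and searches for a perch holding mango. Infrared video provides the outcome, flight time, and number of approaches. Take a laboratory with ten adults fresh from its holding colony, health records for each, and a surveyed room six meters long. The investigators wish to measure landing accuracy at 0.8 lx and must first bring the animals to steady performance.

Train the bats to criterion in a lit room, and then train them again at the test level. Using 0.8 lx from the outset appears efficient for an echolocating animal, but acquiring a task can demand more light than performing it. After a hundred or so trials each, few if any bats started that way may be ready. The likely reason is that they map their surroundings by sight and later fly largely from memory.

**Discovery.** Set the illumination to about 28 lx. Anchor the perch where it will stay and mark the spot precisely, since a 15 cm offset can reduce dim-light success to around half. Hang mango out of reach in other places to control for scent. Leave the bats to fly until they locate the food.

**Lit training.** At the same brightness, release each bat from a variety of positions and allow three minutes of rest after it lands. The criterion is 80% success on two consecutive days.

**Dim retraining.** Bring the light down to 0.8 lx and alter nothing else. Apply the criterion afresh, taking as long as the individual needs. Transfer can be quick after extensive lit experience and may be slower with less. For an animal that stops improving, further lit sessions or gradual dimming are reasonable but unvalidated remedies.

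**Testing.** Admit only bats that have passed in dim light. Expect roughly one failure in five and increased circling. Score a landing as successful even after multiple approaches, with direct landings in their own column, because demanding first-pass success could exclude trained animals.

These recommendations have a narrow evidence base, and prolonged dim training or shaping might also succeed. Plot daily scores to verify them locally, and do not presume they hold for less visual species. Lit training cannot serve a study of learning without vision, nor does 0.8 lx ensure that bats see nothing.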